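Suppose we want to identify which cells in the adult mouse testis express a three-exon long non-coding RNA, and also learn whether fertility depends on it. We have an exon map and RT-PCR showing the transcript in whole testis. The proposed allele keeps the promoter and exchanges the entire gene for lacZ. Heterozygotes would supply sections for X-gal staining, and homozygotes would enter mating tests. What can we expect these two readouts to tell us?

Begin with how each readout arises. A knockout phenotype requires losing something functional. Blue staining requires that the edited locus be transcribed in the right cells and that its transcript be processed and translated. The first can happen without the second, so a phenotype cannot validate a reporter.

Keeping the promoter secures only part of that chain, because the first exon and intron may contain regulatory or splicing elements. Deleting more therefore makes a surer null while potentially endangering reporting. Deleting less may leave functional RNA.

Hotair fits this reasoning. Its near-complete exon 1 replacement fails to report and its exon 2 replacement reports faithfully, yet they share a phenotype. The mechanism is untested, and many exon 1 reporters work, so predictions must come from each allele's breakpoints and record.

It follows that our two aims call for two alleles. Build the full deletion, and also replace from exon 2 onward, giving lacZ its own start codon and Kozak consensus. Compare their phenotypes. Stain about five heterozygotes of each beside wild types and a proven lacZ line, and trust only a pattern matching in situ hybridization in age-matched wild-type testes.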